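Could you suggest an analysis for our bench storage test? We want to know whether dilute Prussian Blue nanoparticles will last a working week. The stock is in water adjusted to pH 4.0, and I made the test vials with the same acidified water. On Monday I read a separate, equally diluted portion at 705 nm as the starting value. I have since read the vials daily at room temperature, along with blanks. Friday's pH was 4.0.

Most people would divide each day's absorbance by Monday's starting value, and that is the right calculation here.

It would mislead you if the reference were in water and the vials held neutral or basic buffer. Going to pH 7.4 reversibly moves the Prussian Blue peak toward the blue and takes around 20% off its height in seconds, without destroying particles. The starting value would then have to come from the freshly mixed buffer sample. Your stock, reference and vials all share one medium at pH 4.0, so that cause is absent.

1. Subtract the acidified water blank from every reading, including Monday's.
2. For each vial, compute 100 × A705(that day) / A705(Monday's reference).
3. Plot the percentages against time, showing the variation between vials.
4. Look for cloudiness or sediment, because scattering and settling also alter absorbance.
5. Compare Friday's value with the loss your application can tolerate.

You need no additional reference or correction. Your conclusion will apply to storage at this dilution, temperature and pH.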